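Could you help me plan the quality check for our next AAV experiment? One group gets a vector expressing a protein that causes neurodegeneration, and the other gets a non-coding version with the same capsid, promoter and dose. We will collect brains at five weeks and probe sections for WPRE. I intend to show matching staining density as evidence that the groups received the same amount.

Drop the requirement for matching density. Non-coding RNA tends to give weak specks while coding RNA fills cells, and that gap can survive both neuron loss and extra control vector.

Instead, detect isolated specks using uninjected tissue as background, trace the region containing labeled cells through serial sections, and report the fraction of the target it covers. Add an early group for tissue vector DNA before neurons die, which also checks this thinly documented expectation for your constructs. Don't increase the control dose to darken its staining, since that risks gliosis.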